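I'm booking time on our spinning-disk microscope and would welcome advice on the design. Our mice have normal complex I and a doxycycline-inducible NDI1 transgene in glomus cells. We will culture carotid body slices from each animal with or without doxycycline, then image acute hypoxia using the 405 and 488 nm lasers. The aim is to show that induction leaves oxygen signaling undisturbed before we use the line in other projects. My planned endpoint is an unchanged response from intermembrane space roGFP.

The usual approach is to check the compartment where the native signal appears, but that test can pass even when the matrix response has reversed. NDI1 faces the matrix. During hypoxia, reduced ubiquinone probably backs up and stalls it, causing enough electron leak to turn the normal fall in matrix ROS into a rise. Intermembrane space ROS rises either way, and keeping complex I does not prevent the change.

1. Make matrix-targeted roGFP your main endpoint. Put the intermembrane space probe in separate slices if tissue allows.

2. Check that induction does not also switch on a GFP reporter. If it does, you need a version without one.

3. Pair induced and uninduced slices from each mouse. Include doxycycline-treated slices without the transgene, so that you have a drug control free of any leaky expression.

4. Track individual cells continuously through baseline, hypoxia near 15 mmHg and reoxygenation. Once they recover, add 0.1 mM hydrogen peroxide to verify that the probe responds.

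5. Subtract background from both channels and calculate R = F405/F488, your instrument's counterpart to F400/F484. Keep acquisition settings fixed. Calculate ΔR = R(hypoxia) − R(baseline) from frames taken before oxygen returns.

6. Compare directions first. Expect negative ΔR without NDI1 and positive ΔR, indicating oxidation, after induction. This expectation rests on sparse evidence, so run a pilot to estimate the effect and its variability in your line.

7. Test which enzyme carries the response by imaging NADH autofluorescence on a rig with ultraviolet excitation. Without NDI1, 1 µM rotenone should raise NADH and block any further hypoxic increase. With NDI1, rotenone should do little, and the hypoxic increase should persist and may be faster.

If only induced slices show reversible matrix oxidation, induction has altered ROS compartmentalization, however normal your original endpoint looks. You should then treat induced cells as an experimental condition in those later projects.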